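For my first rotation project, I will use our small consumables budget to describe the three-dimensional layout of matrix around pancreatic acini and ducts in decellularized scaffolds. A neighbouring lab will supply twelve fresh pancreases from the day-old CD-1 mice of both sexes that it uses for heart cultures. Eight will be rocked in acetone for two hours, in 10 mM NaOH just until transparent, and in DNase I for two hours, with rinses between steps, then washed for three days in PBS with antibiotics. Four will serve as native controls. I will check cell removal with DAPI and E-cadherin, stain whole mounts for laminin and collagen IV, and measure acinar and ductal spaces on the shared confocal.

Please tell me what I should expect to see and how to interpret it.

The native pancreases should show thin laminin and collagen IV outlines around small acinar clusters, continuing along branching ducts. Vessels will stain too, so E-cadherin will help identify which tubes are epithelial. Imaging depth should be manageable at the edges of such small lobes, and mixed sexes are unlikely to matter at this age.

I am much less hopeful about the scaffolds. Decellularization preserves shape in adult organs because a mature, cross-linked collagen framework stands after the cells have gone. A day-old pancreas has very little of that support, and its delicate basement membranes are largely held in position by the cells themselves. Acetone is likely to shrink it, alkali may extract laminin and immature collagen, and days of washing could leave a collapsed wisp or fragments. Although 10 mM NaOH sounds mild, it is about pH 12. Transparency is also a doubtful stopping point, because tissue this thin may clear as it dissolves. I think serious distortion is more likely than not, though complete loss is less certain.

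The planned checks could miss this. A collapsed scaffold can lack DAPI and E-cadherin signal yet stain brightly for matrix, simply because the remnants are packed together. Narrow spaces might then be flattened acini, and large ones tears or merged compartments. Only continuous outlines with sizes and branching like those in native tissue would support an anatomical reading.

Before committing all eight, take two through the complete protocol and compare them with the native whole mounts, arranging to collect the rest from a later litter. Continue only if lobules and ducts remain recognizable and similar in size. Otherwise, fix the remaining pancreases intact and describe the matrix in those, which answers the layout question with the same antibodies and budget.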